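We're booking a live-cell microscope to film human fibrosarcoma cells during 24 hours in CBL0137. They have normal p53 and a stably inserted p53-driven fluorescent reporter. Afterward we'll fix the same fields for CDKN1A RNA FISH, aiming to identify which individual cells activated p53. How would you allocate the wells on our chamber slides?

Your drug destabilizes nucleosomes, which matters here: it activates integrated p53 reporters without p53 and induces native targets largely without it. Even a double-positive cell therefore needn't have active p53. Reports from different labs conflict, so give half the wells to matched p53-knockout cells and see for yourself. Image both genotypes with vehicle, closely spaced CBL0137 doses and etoposide as the p53-dependent control, comparing absolute and fold gains in fluorescence and FISH spots. Score cells as p53-active only with a readout whose response disappears in the knockout.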